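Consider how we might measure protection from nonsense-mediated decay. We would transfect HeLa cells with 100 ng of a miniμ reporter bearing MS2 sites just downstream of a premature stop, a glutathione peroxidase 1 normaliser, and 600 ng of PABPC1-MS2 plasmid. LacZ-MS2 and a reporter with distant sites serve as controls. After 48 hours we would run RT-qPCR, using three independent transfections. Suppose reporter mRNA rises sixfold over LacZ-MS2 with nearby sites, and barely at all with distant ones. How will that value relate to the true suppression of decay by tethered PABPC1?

Because nonsense-mediated decay requires translation, a tethered protein that kept ribosomes from reaching the premature stop could raise the mRNA without specifically suppressing decay. To explain a sixfold rise, however, translation would have to fall substantially. The MS2 sites lie downstream of the stop, so they do not obstruct initiation or elongation, and PABPC1 generally promotes translation. LacZ-MS2 controls for a bulky protein at the same position, while general repression or stabilisation by PABPC1 should also appear with the distant sites. This explanation is therefore unlikely.

The normaliser also deserves thought. Native glutathione peroxidase 1 mRNA contains a selenocysteine UGA and can itself undergo this decay, unless the construct has that codon replaced. Excess PABPC1 or competition from 600 ng of plasmid could also alter its level. Yet the distant-site reporter shares both the normaliser and the plasmid load, so a shift large enough to matter would appear there too, and it barely moves.

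Finally, residual reporter plasmid could add background to the qPCR and compress the ratio. Ordinary DNase treatment, confirmed by a reaction without reverse transcriptase, should make this negligible.

The sixfold rise should therefore be a fair estimate of position-dependent protection by tethered PABPC1. With transcription unchanged and levels near steady state, it corresponds to roughly sixfold slower overall decay of the reporter. Expressing that as a percentage of complete rescue would require a matched reporter without the premature stop.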